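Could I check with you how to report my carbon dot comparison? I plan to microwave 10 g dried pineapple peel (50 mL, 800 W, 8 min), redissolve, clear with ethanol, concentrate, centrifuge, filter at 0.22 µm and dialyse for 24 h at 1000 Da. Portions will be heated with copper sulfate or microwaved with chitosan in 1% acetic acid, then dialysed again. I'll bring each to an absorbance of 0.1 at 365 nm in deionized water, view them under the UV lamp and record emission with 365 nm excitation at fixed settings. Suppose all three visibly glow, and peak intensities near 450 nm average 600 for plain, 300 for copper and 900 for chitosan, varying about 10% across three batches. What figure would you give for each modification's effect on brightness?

Matching absorbance at 365 nm means that each sample absorbs about the same amount of excitation light, and at 0.1 the inner filter loss is small and similar. The intensities therefore compare emission per absorbed light.

Copper sulfate and chitosan could contribute to that absorbance, leaving fewer dots in the cuvette. However, free copper ions absorb very little at 365 nm and are largely removed by dialysis, while bound copper is part of the product. Retained chitosan could scatter light, but this would tend to understate its gain.

Acetic acid and copper sulfate also lower pH, which can alter emission. Dialysis and dilution should leave too little acid to explain changes this large. Finally, the second heating could itself create fluorophores, including some from chitosan. That affects the explanation, but leaves the comparison between finished preparations valid.

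The figures to report are a 50% decrease for the copper treatment (300/600, or 0.5 times plain) and a 50% increase for the chitosan treatment (900/600, or 1.5 times plain). Both far exceed batch variation, which gives rough spreads of ±0.07 and ±0.2 on the ratios. They should be labeled as relative peak emission near 450 nm at matched 365 nm absorbance, since quantum yields would require integrated spectra and a reference.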